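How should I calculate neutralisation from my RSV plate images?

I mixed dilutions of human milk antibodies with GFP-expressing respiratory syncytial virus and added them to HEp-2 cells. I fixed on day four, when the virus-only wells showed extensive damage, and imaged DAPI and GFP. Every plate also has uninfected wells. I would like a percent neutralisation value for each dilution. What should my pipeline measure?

Best answer: Most people would start with the percentage of nuclei in green areas. However, RSV fuses cells, and dying syncytia may lose GFP while still attached. Their nuclei would count as uninfected, probably most often in your virus-only wells, making the antibodies look weaker.

Find syncytia from DAPI alone by merging closely spaced nuclei and keeping large clusters. Choose cutoffs that capture syncytia you have marked by hand, including dark ones, but almost nothing in equally dense uninfected wells. Report their count and area beside GFP area and total nuclei, all per imaged area.

Next, score the fraction of nuclei in either a green region or a cluster, counting each once. Using same-plate control means, neutralisation is 100 × (virus-only − antibody) / (virus-only − uninfected). Real protection should reduce both GFP and syncytia while preserving cells.

The evidence for this fading comes from mouse hepatitis virus in one cell line, so overlay your masks to see how many RSV syncytia are dark. If many cells have already detached, repeat with earlier fixation.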